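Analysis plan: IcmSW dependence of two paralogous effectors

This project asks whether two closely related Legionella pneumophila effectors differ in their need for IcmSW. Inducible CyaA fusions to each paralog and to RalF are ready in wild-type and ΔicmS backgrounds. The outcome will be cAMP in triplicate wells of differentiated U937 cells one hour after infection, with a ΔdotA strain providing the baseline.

Cultures will receive IPTG in early exponential phase and be collected approximately 2.5 hours later, during late exponential growth, when Dot/Icm is already functional. A preliminary immunoblot time course will ensure that collection precedes any loss of DotL. Phase-matched stationary cultures are unsuitable because ΔicmS cells degrade this coupling protein, which could make both paralogs appear dependent.

Relative export will equal (mutant cAMP − baseline) / (wild-type cAMP − baseline). RalF needs no adaptor and should score near one. A clearly lower value at equal expression will trigger a repeat with younger cultures.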